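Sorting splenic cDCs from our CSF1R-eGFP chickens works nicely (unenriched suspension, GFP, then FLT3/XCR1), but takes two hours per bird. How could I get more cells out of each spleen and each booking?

I'd pre-enrich, because most of those two hours go on cells you don't want.

- Digest minced spleen with 1 mg/ml collagenase D and 0.1 mg/ml DNase I for 30 minutes at 37°C to release more cDCs than mashing does.
- Remove nucleated erythrocytes over Histopaque 1.077 (400 g, 25 minutes, room temperature, brake off).
- Stain for FLT3, capture with matching anti-fluorochrome beads and sort. For bead-free cDCs, deplete CD3 and Bu-1 cells instead.
- Drop the GFP gate and sort FLT3-high, XCR1-positive cells from all live singlets. The reporter can miss roughly a fifth of splenic cDCs, so plot GFP afterwards to check your gain.

Filter just before sorting, keep sort efficiency above about 80%, and collect into serum-coated tubes containing medium. Preparing birds in parallel should let you fit several into one booking.

Split the first spleen between the old and new methods and compare cDCs recovered per gram and per minute, checking the discarded fractions for losses.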